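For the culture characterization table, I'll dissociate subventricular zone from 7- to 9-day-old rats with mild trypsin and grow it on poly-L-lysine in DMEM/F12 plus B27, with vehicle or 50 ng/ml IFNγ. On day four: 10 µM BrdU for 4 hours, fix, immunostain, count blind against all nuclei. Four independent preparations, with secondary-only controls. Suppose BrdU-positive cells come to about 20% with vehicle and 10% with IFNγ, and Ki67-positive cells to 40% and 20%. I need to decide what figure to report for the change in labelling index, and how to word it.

The ratio of BrdU-positive to Ki67-positive cells is one half in both conditions: 20 over 40 with vehicle, and 10 over 20 with IFNγ. Cells that are cycling therefore label at about the same rate during the pulse, and the lower index reflects a smaller cycling fraction. The agreement between markers also argues against a simple change in BrdU uptake or detection.

Both percentages count only the cells still present on day four, so could killing by 50 ng/ml IFNγ be responsible? Death spread evenly across the culture would leave them unchanged. It would have to fall heavily on cycling cells. As a rough static calculation, starting with 40 cycling and 60 noncycling cells, I would need to lose 25 of the cycling cells and none of the others to reach 20%. Nothing here points to such selective loss, although these stains do not exclude a contribution from it. More importantly, it would not alter the table entry. A labelling index is the fraction of cells present that incorporated BrdU, and that fraction has halved however the population got there. The distinction would matter for a claim about the mechanism, which this table does not make.

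I will report a 50% relative reduction, giving both underlying values so that it cannot be confused with the absolute fall of 10 percentage points. The spread will come from the four independent preparations, each paired with its own vehicle control.

The entry will read: “After four days, IFNγ (50 ng/ml) reduced the BrdU labelling index (4-hour pulse, percentage of all nuclei) from approximately 20% to 10%, a 50% relative decrease. The Ki67-positive fraction fell in parallel from approximately 40% to 20% (n = 4 independent preparations).”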